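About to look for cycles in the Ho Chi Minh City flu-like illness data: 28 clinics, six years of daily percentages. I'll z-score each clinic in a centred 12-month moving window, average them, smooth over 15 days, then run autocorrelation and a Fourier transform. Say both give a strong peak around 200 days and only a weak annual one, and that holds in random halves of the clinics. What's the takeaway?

The straightforward reading is that flu-like illness in the city rose and fell roughly every 200 days over those six years, with only a weak tie to the calendar.

The thing I'd think through is whether the processing could produce that. A 12-month moving window sounds as though it might strip out the annual cycle and leave a shorter one looking dominant. But a full year's average of an annual wave is flat, so subtracting it leaves that wave intact. What it mainly removes is drift over several years. A 200-day wave comes through with its amplitude raised by roughly 9%, far too little to turn a minor cycle into the dominant one. Dividing by the moving standard deviation rescales things slowly and affects both components alike. The 15-day smoothing removes weekly patterns and daily noise, while taking only about 1% or less off either cycle. So the filters can't account for a strong 200-day peak beside a weak annual one.

The agreement between random halves tells you the rhythm is shared across clinics and isn't coming from a few odd reporters. Six years also holds about eleven such cycles, enough to see repetition, though not to fix the period to within a few days. A calendar-locked pattern with two seasons a year would line up with itself again at 365 days and give strong autocorrelation there, which you don't have.

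I'd take the result as it stands: over this period, the city's flu-like illness had a dominant non-annual cycle of about 200 days and weak annual seasonality. In practical terms, the peaks drift through the calendar, so the month of the year is a poor guide to when clinics will be busy. Report it as a cycle in flu-like illness, since that is what the clinics counted.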